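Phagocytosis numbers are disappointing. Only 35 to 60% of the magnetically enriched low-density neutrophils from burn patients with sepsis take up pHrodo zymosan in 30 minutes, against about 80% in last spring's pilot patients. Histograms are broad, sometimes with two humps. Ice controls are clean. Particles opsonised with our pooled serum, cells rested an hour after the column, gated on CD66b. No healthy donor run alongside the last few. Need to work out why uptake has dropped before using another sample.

The likeliest explanation is that these patients have more immature neutrophils, which are CD66b-positive but phagocytose less well. In sepsis, CD66b beads and gates can also include CD66b-low monocytic cells, whose uptake may differ. Two humps suggest a mixture of cells, although without a healthy control you cannot exclude the next candidate, loss of complement activity in your serum pool. Deteriorated particles or stress from the column and rest come after that.

First compare your existing files with the pilot. An unchanged bright peak containing fewer cells favours a different cell mixture, especially if the humps differ in scatter or CD66b. If the whole distribution is dimmer at matched settings, suspect reagents.

Then use healthy donor neutrophils to compare unopsonised particles with those opsonised in your pool or fresh serum, with and without the column and rest. If fresh serum restores uptake, make a new pool and store single-use aliquots at minus 80. If processing lowers it, shorten the rest or assay unenriched PBMCs. If everything is poor, check that the particles are well dispersed and brighten at pH 4.5 to 5.

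Once that works, run the next patient alongside a healthy control at 30 and 60 minutes, keeping the pilot's particle-to-cell ratio. Add CD10, CD16, a viability dye and CD14. Plot CD66b against CD14 and gate out any CD66b-low, CD14-positive monocytic cells first, since they could pass for immature neutrophils on CD10 and CD16. If poor uptake sits in the remaining CD10-negative, CD16-low cells, the drop is biological and you should report uptake by subset.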